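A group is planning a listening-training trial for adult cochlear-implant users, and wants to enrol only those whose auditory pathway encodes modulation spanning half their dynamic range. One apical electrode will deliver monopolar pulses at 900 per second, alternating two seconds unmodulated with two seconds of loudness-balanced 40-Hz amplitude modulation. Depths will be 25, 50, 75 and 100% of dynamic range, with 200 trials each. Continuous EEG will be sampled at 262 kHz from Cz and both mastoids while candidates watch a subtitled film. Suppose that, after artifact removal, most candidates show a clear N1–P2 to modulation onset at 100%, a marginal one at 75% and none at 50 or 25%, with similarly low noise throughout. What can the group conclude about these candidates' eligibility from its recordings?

Eligibility turns on encoding at 50% depth, where these candidates show no N1–P2. Similar noise across depths and a clear response at 100% argue against a failed recording. Loudness balancing limits level cues, and watching a film is reasonable for keeping listeners awake. Two hundred trials reduce noise about fourteenfold, so the averaging is respectable.

However, N1–P2 marks the cortex registering a change, and occupies only about 200 milliseconds of each trial. It can shrink below the noise while the pathway continues to follow the modulation. Its decline from clear to marginal to absent could simply trace a graded response crossing the detection floor.

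Sustained following would appear as a steady-state response at 40 Hz. Each depth provides 400 seconds of modulation, or 16,000 cycles, compared with only 200 onsets. That response falls in a narrow frequency band where background EEG is much weaker than at the few hertz making up N1–P2. A response of a hundred or so nanovolts could therefore be detectable where the onset response is not.

The competing signal is the implant artifact, which is far larger and also varies at 40 Hz. Removal adequate for a slow cortical wave need not be adequate here. But pulses arrive every 1.1 milliseconds, and sampling at 262 kHz gives about 290 points per interval. If each artifact settles within several hundred microseconds, clean samples remain for interpolating across it, especially at the mastoid opposite the implant. A longer monopolar tail could still imitate a response.

The group cannot yet call these candidates ineligible. It should reanalyse the existing raw EEG for the 40-Hz response at 50% depth, blanking each pulse and using the unmodulated segments as baseline. The one check is that amplitude and phase settle as blanking lengthens, with a phase lag distinct from the artifact. A response passing that check supports enrolment. I am confident that the missing N1–P2 does not establish absent encoding, and I expect some candidates to qualify, though I cannot say how many.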